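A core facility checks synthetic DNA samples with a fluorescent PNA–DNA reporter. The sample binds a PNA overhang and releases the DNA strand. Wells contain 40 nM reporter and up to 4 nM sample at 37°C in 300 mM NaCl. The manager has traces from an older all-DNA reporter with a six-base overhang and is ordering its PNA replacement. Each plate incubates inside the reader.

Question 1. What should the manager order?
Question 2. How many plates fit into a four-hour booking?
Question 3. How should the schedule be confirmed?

Answer 1. Order a ten-base PNA overhang, or toehold. All-DNA displacement levels off near six bases and 10⁶ M⁻¹s⁻¹, but displacement from PNA keeps accelerating through ten bases and still only approaches 10⁵ M⁻¹s⁻¹. One likely reason is that the input must break strong PNA–DNA pairs as it advances. Each base omitted costs up to about twofold, so copying the old design could make the wait roughly ten times longer than necessary. If the PNA must be shorter, trim the duplex while keeping it stable. Avoid self-complementary or purine-rich PNA, and use natural D-DNA as the released strand unless nuclease resistance is needed.

Answer 2. Budget for about six plates. With reporter concentration R in large excess, the time to 90% signal is t90 ≈ 2.3/(kR), where k is the rate constant. At 40 nM, an optimistic 10⁵ M⁻¹s⁻¹ gives about 10 minutes, and a cautious 3 × 10⁴ M⁻¹s⁻¹ gives about 32 minutes. Adding handling time to the cautious figure makes 40 minutes per plate. All-DNA rules would predict a one-minute reaction, and a schedule built on that would have every plate read long before it finished. More reporter would shorten the wait but raise background.

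Answer 3. Run pure input first, reading every 15–30 seconds for at least an hour. Establish the endpoint independently, for example with a matched mixture annealed to completion and read at 37°C, because a slow trace can look finished. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)], where F₀ is the baseline and A is the amplitude, and calculate k = k_obs/R. Check that 80 nM reporter doubles k_obs. Then recalculate the incubation and plate count from the measured k. This check matters because the planning rates come from one sequence family under one set of conditions, and GC content or attached labels may shift them.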